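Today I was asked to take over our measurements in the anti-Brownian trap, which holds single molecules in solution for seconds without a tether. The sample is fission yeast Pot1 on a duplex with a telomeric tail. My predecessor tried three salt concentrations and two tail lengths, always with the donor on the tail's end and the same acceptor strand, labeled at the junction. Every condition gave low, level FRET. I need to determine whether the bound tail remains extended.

What catches my eye is the shared acceptor strand. All those conditions probed the tip's distance from a single point, so their agreement cannot rule out a loop landing elsewhere. Since E = 1/[1 + (r/R0)^6], with separation r and Förster radius R0, a tip 7 nm from the acceptor reads below 0.2 when R0 is 5.4 nm, even if it is touching DNA.

I'll fix the salt and tail length and compare the existing strand with two labeled around four and eight base pairs in. That samples different faces of the helix as well as different depths. Each needs its own bare and bound reference. I'll bin photons at 100 ms or less, examine a few hundred trapped molecules per construct, and compare the dynamic fractions and their FRET distributions. Kinetics will come from whichever placement reproducibly spans the most.

Any spikes should be independent of free protein concentration, and values exceeding folded bare DNA would argue against simple refolding. Evidence for this placement effect comes from one protein–DNA system, so my own comparison has to decide whether it applies here.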